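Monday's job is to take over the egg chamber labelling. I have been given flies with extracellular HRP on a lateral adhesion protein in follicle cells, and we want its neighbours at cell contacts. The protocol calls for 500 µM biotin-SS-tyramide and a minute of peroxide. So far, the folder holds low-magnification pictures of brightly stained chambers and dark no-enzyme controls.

Those pictures only tell me that HRP works. At this dose, the brightness could be mostly basement membrane, micrometres from the contacts, and the controls would still be dark. I need full-depth sections showing bait and biotin together.

I will step the substrate down through 50, 40, 20 and 10 µM, changing nothing else, until reproducible biotin staining follows the lateral bait. Quenching at 15 seconds is my fallback. Pull-downs can wait for that match, and any new compartment or switch to intact ovaries gets a fresh series.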